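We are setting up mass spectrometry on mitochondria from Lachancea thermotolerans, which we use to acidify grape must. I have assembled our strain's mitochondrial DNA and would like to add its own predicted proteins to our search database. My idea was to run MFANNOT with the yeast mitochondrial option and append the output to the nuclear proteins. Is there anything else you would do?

The DNA flanking yeast mitochondrial genes is so AT-rich that an in-frame AUA often lies just ahead of the true AUG. With the yeast option, code 3, MFANNOT accepts that AUA as a start, even though it is not a demonstrated initiator. Your database would contain false extensions, and a fully tryptic search could miss the real N-terminal peptides.

I would run the program with `-g 4` and keep its exon positions. Decide on the translation afterward, using Codetta or conserved alignment columns. If CUN comes out as threonine, as expected for Lachancea, throw away MFANNOT's proteins and translate the joined exons with code 3. Otherwise, peptides spanning those codons would be assigned the wrong mass.

Look at internal AUA codons too. If they fall at conserved isoleucines, use a custom version of code 3 that keeps AUA as isoleucine, and treat the call as tentative if there are few. Before searching, make sure each core gene opens with AUG, and compare the proteins with curated relatives for overhangs, truncations and intron errors.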